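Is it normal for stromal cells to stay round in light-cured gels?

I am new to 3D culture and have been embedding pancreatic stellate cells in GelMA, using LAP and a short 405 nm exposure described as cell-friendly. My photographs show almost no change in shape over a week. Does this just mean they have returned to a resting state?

They may be dying, so do a live/dead stain before interpreting their shape. Even gentle light can kill these cells when LAP is present, probably by generating radicals. Next time, culture them with 5 mM N-acetylcysteine, from a neutralized stock, for two hours at 37 °C just before harvesting. Remove it with three PBS washes, because antioxidant in the mixture can impair curing, and embed promptly. Expect better, though incomplete, survival and star-shaped networks within a week. Confirm the benefit in your formulation against cells that received no pretreatment.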